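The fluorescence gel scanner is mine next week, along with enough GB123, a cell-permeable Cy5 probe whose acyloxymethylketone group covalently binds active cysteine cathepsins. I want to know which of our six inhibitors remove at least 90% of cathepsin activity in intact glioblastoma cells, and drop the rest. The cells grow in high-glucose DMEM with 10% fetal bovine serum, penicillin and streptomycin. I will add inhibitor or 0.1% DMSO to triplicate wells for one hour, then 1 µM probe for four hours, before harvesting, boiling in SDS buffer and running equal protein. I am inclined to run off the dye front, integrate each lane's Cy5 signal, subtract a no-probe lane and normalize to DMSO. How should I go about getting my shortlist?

A 90% cutoff leaves only 10% of the control signal as margin, so small backgrounds matter. Free probe is unlikely to be the problem, since it migrates near the dye front and will be run off. Boiling should not strip the covalent label, and the no-probe lane accounts for autofluorescence.

That blank cannot account for probe attached to other proteins. Medium with 10% serum contains roughly 40 µM albumin, a large excess over 1 µM probe, and albumin binds hydrophobic dyes and carries a free cysteine. Acyloxymethylketones react only slowly with ordinary thiols, but four hours gives them an opportunity. Labeled albumin that adheres to cells or is endocytosed would run near 66 kDa, while other off-target proteins could contribute elsewhere. Cathepsin inhibitors would not be expected to remove this signal. If it made up just 15% of the DMSO lane, complete inhibition would read as 85%, and every compound would fail. Mature cathepsins run at roughly 20 to 35 kDa, so the gel can separate them from much of this background, an advantage lost by integrating whole lanes.

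The long labeling period also matters for some compounds. An irreversible inhibitor left in the medium should keep existing and newly made enzyme blocked. A reversible one repeatedly vacates the active site, letting the probe capture it permanently, so four hours of accumulated labeling could understate inhibition.

Whole-lane integration therefore carries a real risk of discarding good inhibitors, although the size of the background is uncertain. Keep the inhibitors present during labeling and quantify only the cathepsin bands, identifying them and their baseline with wells pretreated with a saturating broad inhibitor such as E-64d. Subtract that baseline from both treated and DMSO values, and shortlist compounds whose triplicates leave no more than 10% of the DMSO signal. If a compound that misses the cutoff could be reversible, retest it with a short probe pulse before dropping it.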